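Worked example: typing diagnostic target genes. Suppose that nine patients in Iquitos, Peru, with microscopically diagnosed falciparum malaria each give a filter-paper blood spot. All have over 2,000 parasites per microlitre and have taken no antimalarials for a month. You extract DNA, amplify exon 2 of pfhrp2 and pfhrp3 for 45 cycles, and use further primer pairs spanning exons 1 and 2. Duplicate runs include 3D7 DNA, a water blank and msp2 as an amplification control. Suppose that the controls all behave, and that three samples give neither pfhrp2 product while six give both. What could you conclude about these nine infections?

Three of the nine infections consist of parasites that have, in all probability, deleted pfhrp2, at least across the regions tested. The other six contain parasites carrying the gene.

Because the evidence is a missing band, we should ask whether the PCR could simply have failed. Too little template is very unlikely. At over 2,000 parasites per microlitre, even a small punch of dried blood holds thousands of genomes, ample for 45 cycles. Amplification of msp2, also a single-copy gene, shows that each extract contains usable P. falciparum DNA without serious inhibition. The 3D7 control shows that the pfhrp2 reactions worked, and the clean blank argues against contamination as the source of the positives.

A primer mismatch might spoil one reaction, but it would be a considerable coincidence for two different primer pairs to fail, in duplicate, in the same three samples while both worked in the other six. A deletion explains that pattern simply, and such parasites are well established around Iquitos.

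The three infections should therefore produce no HRP2, and a rapid test relying on it could miss them. Their pfhrp3 results help predict this, since HRP3 can cross-react and give a positive line at these densities. Microscopy or a test for parasite lactate dehydrogenase should still detect them.

We would record pfhrp2 deletion in three of nine infections, a firm finding for these patients though only a rough guide to local prevalence.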